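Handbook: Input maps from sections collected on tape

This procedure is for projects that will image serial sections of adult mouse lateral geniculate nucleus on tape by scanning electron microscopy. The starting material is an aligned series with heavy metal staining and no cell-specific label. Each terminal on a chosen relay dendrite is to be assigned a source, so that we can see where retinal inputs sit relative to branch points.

1. Search every section of each pale or ambiguous bouton for incoming synapses. One that both receives and makes synapses is an interneuron dendritic terminal (F2). In unlabeled blockface images of adult mouse geniculate, F2 and retinal volumes overlap and some F2 mitochondria are pale, so appearance cannot settle the source.
2. Require parallel membranes, with vesicles docked on the sending side, across at least two adjacent sections. Otherwise an adhesion junction could cost you a real retinal bouton.
3. Mark incomplete boutons as unresolved if you find no input, because it could lie beyond the series.
4. Test the effect in the tape series itself, since findings vary among labs and the extent of the overlap in other preparations isn't established. Score complete boutons on triad-bearing dendrites by mitochondrial pallor, have a second person independently reclassify those with inputs, and compare the retinal fractions. If the gap would alter your conclusion, try tracing the remaining candidates and removing any that arise from interneuron dendrites.
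5. Plot the pale boutons that pass under the legend "putatively retinal."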